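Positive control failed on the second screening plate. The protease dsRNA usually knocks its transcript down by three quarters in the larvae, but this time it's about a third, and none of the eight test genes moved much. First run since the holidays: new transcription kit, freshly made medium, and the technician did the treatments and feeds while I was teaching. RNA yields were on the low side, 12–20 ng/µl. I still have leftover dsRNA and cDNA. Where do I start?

Start by running the leftover dsRNA on a gel beside an old batch that worked, loading the same nominal amount. My leading suspect is too little intact duplex from the new kit, since leftover nucleotides and single strands inflate absorbance readings. A faint band means you underdosed, while a smear or wrong size suggests degradation or poor annealing. Repurify, quantify against a mass ladder, and if necessary reanneal at 75 °C for five minutes with slow cooling. Check whether this kit needs a separate annealing step.

While that runs, ask the technician to talk you through the treatments and feeds. A close second is that washing or feeding removed or diluted the dsRNA, particularly if topping it up is something you do without having written it down. If these are newly transformed schistosomula, continued soaking may do most of the silencing even after electroporation. That varies between labs, so if the handling differed, compare wells with the dsRNA removed and left in. Confirm the dose, larval age and harvest day too.

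The medium comes third, especially if the serum lot changed or heat inactivation was missed. Incubate good dsRNA in it overnight at 37 °C, alongside old or serum-free medium, and compare on a gel. If it degrades, change the serum or leave it out for the first day of treatment.

Those RNA yields are workable for qPCR, though they could reflect fewer or less healthy larvae. Compare reference gene Cqs with earlier plates. If they are similar, the assay is probably fine. If they are several cycles later or scattered, rerun the leftover cDNA neat and diluted 1:5 beside an old good sample. The dilution should add about 2.3 cycles, and much less suggests inhibition.

Unless that rescues the result, treat the eight genes as untested. Before repeating them, run just the protease and irrelevant controls, crossing old and new dsRNA with old and new medium where available, and have the technician do one set alongside you. If only the new dsRNA fails, go back to the previous kit. Once you're at about 75% again, freeze single-use aliquots of that batch as a standard for every plate.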